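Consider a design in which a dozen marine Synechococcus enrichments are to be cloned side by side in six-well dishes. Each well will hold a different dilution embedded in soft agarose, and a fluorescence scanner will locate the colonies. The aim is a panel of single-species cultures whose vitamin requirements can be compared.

Each well is a small pour plate and can be expected to share its weakness: picked colonies often contain heterotrophs, which pigment scans miss. Some strains instead give clean, probably clonal colonies on a 0.2 µm filter resting on helper-seeded soft agar. Response must be checked strain by strain.

For each contaminated enrichment, place 10 µL drops at 125 cyanobacteria/mL on such a filter, dry them thoroughly and incubate for four to six weeks. Admit picks to the panel only after broth and cytometry screening, and replate the rest.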